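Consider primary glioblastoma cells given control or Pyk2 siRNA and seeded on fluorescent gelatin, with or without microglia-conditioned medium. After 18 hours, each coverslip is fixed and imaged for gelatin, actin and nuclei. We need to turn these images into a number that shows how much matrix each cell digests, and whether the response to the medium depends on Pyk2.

A pixel darkens when labeled gelatin leaves it. Proteases can remove the gelatin, but cells can also drag it away. For digested area D, torn area T and N nuclei, a threshold therefore measures

**dark area per cell = D/N + T/N.**

Subtracting control from knockdown gives

**apparent difference = difference in D/N + difference in T/N.**

The last term vanishes only if both groups tear equally. Pyk2 knockdown can cause tearing where controls cause none, so this term can cancel or outweigh a real decrease. Digestion may amount to just a few tenths of a percent of the field per cell, so among ten cells, one tear covering a few percent rivals the entire signal. If the medium changes tearing, the interaction is biased too.

Darkness cannot distinguish D from T, but dragged gelatin piles up somewhere and looks bright. The procedure follows from this.

1. View unprocessed gelatin with actin in all four conditions.
2. Classify gaps blind. Assign sharp gaps adjoining bright folds to T, and rimless dots or patches, often near actin puncta, to D. Neither size nor a position outside a cell settles the question.
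3. Remove tears and folds before estimating background or building the degradation mask, because they distort both.
4. Set a single threshold from intact coating and clear digestion. Calculate D/N per coverslip, counting nuclei only in the retained regions.
5. Also calculate the percentage of cells with actin puncta over digested spots, which need not track D/N.
6. Give T and the excluded fraction of cells for each condition. Exclusion may remove the strongest responders, so compare both versions of the result across independent experiments. Where D and T are inseparable, the condition is unquantifiable.

The evidence for tearing is qualitative, and these criteria are unvalidated. Test them with the metalloprotease inhibitor GM6001, which should largely remove D and spare T. If T dominates, pilot shorter incubation or stronger crosslinking in all groups. If no group shows tears or folds, plain thresholding suffices.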